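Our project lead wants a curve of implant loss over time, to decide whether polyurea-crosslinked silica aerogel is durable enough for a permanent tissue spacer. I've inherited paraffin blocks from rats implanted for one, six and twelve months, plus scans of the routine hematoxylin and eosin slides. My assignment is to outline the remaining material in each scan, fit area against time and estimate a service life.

Before fitting anything, I must check the slide coating and have sections with gaps recut onto egg albumin-coated glass. This aerogel gets through wax processing and sectioning, then easily washes off silane, poly-L-lysine or Superfrost slides as staining begins. My curve could turn that loss into a falsely short service life. Albumin can keep it attached until the coverslip is on, although the evidence is slim, so I'll compare a test slide before dewaxing and after coverslipping. Where recuts are impossible, I'll enter the area as missing, never as zero.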